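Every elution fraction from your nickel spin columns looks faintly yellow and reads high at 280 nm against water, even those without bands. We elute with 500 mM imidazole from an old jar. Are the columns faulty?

The columns are very unlikely to be faulty. The old imidazole is the likely cause, because aged or lower-grade material often contains yellow impurities that absorb strongly at 280 nm. At 500 mM, read against water, these make every fraction appear to contain protein.

To confirm this, read some elution buffer that has never touched a column against water. If it is faintly yellow and reads about the same as your fractions without bands, you have the explanation. Blank against that same buffer and reread the fractions, and the absorbance should follow the bands on your gel. If the buffer alone reads above about 1, small differences will be unreliable, so use a Bradford assay with matching buffer in the standards, diluting to 200 mM imidazole or less. Avoid BCA, which tolerates imidazole poorly.

The protein you have already purified is most likely fine. Pool the fractions according to the gel, then desalt or dialyse into your storage buffer and measure A280 against that buffer. The yellow colour should leave with the imidazole.

For the next run, buy a high-purity imidazole specified for low UV absorbance. Make a 2 M stock, adjust it to your working pH with HCl, and store it cold and dark. Even good imidazole gives some background, so keep blanking against elution buffer. You can also try eluting with 250 to 300 mM, which is enough for most His-tagged proteins.

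If the unused buffer turns out to be colourless and reads low, spin some through a fresh, equilibrated column with no sample. A clean eluate means the colour comes from your sample, such as medium pigments, and two or three extra washes with 20 to 30 mM imidazole should reduce it. If that blank run produces colour, check your buffers for DTT, which reacts with nickel. If there is none, send technical support the lot number and both readings.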